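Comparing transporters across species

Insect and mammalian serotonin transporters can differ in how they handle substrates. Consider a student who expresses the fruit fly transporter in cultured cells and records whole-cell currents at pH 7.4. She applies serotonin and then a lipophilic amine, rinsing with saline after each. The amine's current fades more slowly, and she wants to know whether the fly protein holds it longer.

Calling this slow release could mistake rebinding for retention, because such amines enter cells uncharged and later leak out. Record at external pH 5.5 from the beginning. Since leakage can persist, switch from nearly saturating substrate into saturating blocker within 100 ms, and compare exponential decay rates with serotonin treated identically. The entire difference may disappear. Only remaining slowness supports slow release or a slow conformational step. Results vary among laboratories, so first check that the fly transporter tolerates acid and that the blocker acts quickly enough.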